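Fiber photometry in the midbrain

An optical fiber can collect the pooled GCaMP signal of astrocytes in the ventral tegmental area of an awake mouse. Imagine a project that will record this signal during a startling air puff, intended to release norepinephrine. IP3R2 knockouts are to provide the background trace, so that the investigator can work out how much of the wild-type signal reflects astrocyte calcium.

Measure the knockout response before treating it as background. In young adult slices from this region, applied norepinephrine can activate most knockout somata, yielding a lasting rise about one third as large as wild-type oscillations. If natural release does something similar, subtraction would discard real calcium signal.

Because even wild-type slice responses differ among laboratories, first verify that your stimulus works in wild types. Then compare the genotypes' amplitude, area and time course against a fixed pre-stimulus baseline. Estimate artifacts from a calcium-independent reference channel, and analyze the knockouts as an experimental group.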